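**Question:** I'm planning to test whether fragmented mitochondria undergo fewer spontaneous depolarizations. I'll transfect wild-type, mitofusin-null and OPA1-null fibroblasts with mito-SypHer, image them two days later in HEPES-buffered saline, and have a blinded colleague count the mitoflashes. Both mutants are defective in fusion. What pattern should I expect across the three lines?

**Best answer:** Notice that a biological step lies between what you want to know and what you will score. A mutation that weakens such a step looks just like one that suppresses the process itself. In fly wings, excess TOR growth signalling lowers two standard markers of the gene regulator Yorkie, possibly through a cell-death response, although Yorkie's transcriptional activity shows no detectable decline.

Your marker, the flash, is the matrix becoming alkaline in response to a brief depolarization. Mitofusin-null cells still flash, whereas OPA1-null cells can look almost silent despite depolarizing as often as wild type. You could therefore understate their electrical activity about twentyfold, and a fusion defect wouldn't by itself explain the silence. This hasn't been uniform across labs, so treat it as a prediction to verify.

A separate TMRM dish won't tell you which depolarizations flashed. Put 20 nM TMRM on the SypHer cells and acquire both together, at 561 and 488 nm, every second or faster. Give your colleague only the TMRM channel for picking out sharp, reversible dips. Afterwards, examine SypHer at those times and places, matching onset but not recovery. For each line, present the depolarization rate and the percentage of depolarizations with a flash.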